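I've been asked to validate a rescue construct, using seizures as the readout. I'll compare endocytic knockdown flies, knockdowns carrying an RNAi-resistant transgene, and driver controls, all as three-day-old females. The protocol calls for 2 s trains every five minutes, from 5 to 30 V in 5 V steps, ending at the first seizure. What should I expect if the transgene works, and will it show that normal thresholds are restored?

What strikes me is that the measurement gives each animal experience of the very thing being measured. Experienced subjects often react less than new ones, and equal experience needn't affect all groups equally. Uncoordinated mutant mice can draw level with normal mice on a rotating rod after earlier sessions, possibly by learning to compensate.

My practice sessions would be the low-voltage trains. I might well see few knockdowns seize, with rescued flies back near the control fraction. I'd be tempted to write that knockdown raises the threshold and the transgene restores it, when all three lines might have begun equally susceptible. The transgene might instead be reversing an effect of repeated stimulation.

Trains too weak to cause a seizure can apparently protect against later ones, despite five-minute gaps, and an endocytic knockdown can be protected more than its control. I can't assume that mine is, but neither can I assign high thresholds to its non-responders. I'll randomly split all three lines between the written protocol and a ladder of 20, 25 and 30 V, well above the usual 12 V or so, and compare the fractions seizing within each. If history is responsible, the knockdown's resistance should shrink or vanish from 20 V. I'll report restored baseline susceptibility only if resistance and rescue appear on both ladders.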